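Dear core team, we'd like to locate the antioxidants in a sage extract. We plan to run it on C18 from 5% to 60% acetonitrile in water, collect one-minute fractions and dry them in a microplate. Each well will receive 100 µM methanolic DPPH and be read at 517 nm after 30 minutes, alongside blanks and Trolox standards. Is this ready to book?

Thanks for the details. With a sensitive reagent and a separation in one protocol, we ask whether handling could change the reagent before it is measured. Radiochemists face this when labelling conditions also flip an amino acid's handedness.

DPPH is at risk when it travels through a water-rich reversed-phase run, which reduces it and exaggerates scavenging. Users who inject it need enough to reach a steady ratio of radical to reduced form, usually trying 2.5 mM first.

Yours is added to dried fractions and read in the plate, where that threshold doesn't apply. Keep it at 100 µM, a normal plate concentration, and book the run as written.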